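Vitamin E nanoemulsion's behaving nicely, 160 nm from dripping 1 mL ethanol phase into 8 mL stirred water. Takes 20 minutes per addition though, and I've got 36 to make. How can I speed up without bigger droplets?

Try adding it much faster, since ethanol injection often tolerates this if the mixing is good. Make one batch at 0.5 mL/min with everything else unchanged, and another by injecting the whole 1 mL in a second or two through a fine needle, about 25G, submerged beside the stir bar. For that one, stir as hard as you can without drawing in air, usually 800 to 1,000 rpm.

Take the faster method that matches your current size and PDI, repeat it twice, and check it again the next morning. If both come out larger, try 0.2 mL/min, which still cuts twelve hours of additions to three. If you drip from just above the water, also try one batch with the tip 3 to 3.5 cm above it, since falling drops can mix in faster when the stirring is brisk. Halving the concentration of the ethanol phase should also shrink the droplets, if you can accept a more dilute product.

If it really needs the slow drip, run several at once with a multichannel pump and multiposition stirrer. Keep the vials, bars, stirring speed and tip height identical, because the drops' impact and the stirring both contribute to mixing.

If the 36 are different formulations, validate the faster method on the one with the most oil or least surfactant, as it's likeliest to fail. Dispense all the water beforehand, and keep the stock capped and out of the light.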